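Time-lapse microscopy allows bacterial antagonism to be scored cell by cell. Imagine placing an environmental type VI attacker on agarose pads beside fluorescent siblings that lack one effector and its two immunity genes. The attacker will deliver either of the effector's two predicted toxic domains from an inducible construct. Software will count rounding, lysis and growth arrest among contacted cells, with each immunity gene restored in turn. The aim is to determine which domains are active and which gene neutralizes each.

Damage prevented by only one immunity gene identifies a pair. Undamaged siblings are harder to interpret, because a microscope, like a colony count, reports only the response of the prey provided. In Aeromonas plate competitions, a secreted, functional domain spares kin lacking immunity. Its prevalence elsewhere is unknown, so this behaviour must be checked for whenever a domain appears silent.

Begin by verifying secretion. Express the domain in another species, routing cell-wall enzymes to the periplasm and including a secretion-domain control. If those cells stay healthy, check expression and regard activity as an open question.

If they are harmed, repeat the immunity series in that species, with increased induction and an attacker lacking its other antibacterial effectors. Those effectors would otherwise damage prey regardless of the construct. Locate them by comparing wild-type and secretion-deficient secretomes, and leave immunity and structural genes intact. Confirm on the pads that killing now depends on supplying the full effector. Image siblings under identical conditions before inferring a species difference, and assign the pair when delivered damage is specifically prevented.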